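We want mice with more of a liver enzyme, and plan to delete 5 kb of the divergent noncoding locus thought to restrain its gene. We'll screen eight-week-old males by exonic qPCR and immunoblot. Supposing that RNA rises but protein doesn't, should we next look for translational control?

You would be trusting a single change to have a single consequence. Changes often break something extra, and the intended target takes the blame. An alanine meant only to block phosphorylation of phospholipase D1 reportedly kills its resting activity too, for unknown reasons.

Your deletion could also remove termination signals on both strands. An unannotated promoter left behind might then send RNA through the enzyme gene, divergent though it is. Such RNA registers in qPCR but may yield no protein, so you could be chasing regulation that doesn't exist.

First run stranded RNA-seq on wild-type and mutant liver, and view coverage through both flanking genes, scaled to show weak intergenic signal. Look for a mutant-only transcript crossing the junction into your gene, and confirm it with long reads. If it's there, don't treat the rise as evidence of promoter activation.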